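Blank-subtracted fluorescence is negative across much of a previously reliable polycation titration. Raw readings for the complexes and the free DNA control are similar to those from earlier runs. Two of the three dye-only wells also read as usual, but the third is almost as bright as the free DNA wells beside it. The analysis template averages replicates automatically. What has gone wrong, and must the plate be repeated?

The bright dye-only well has inflated the average blank, so the template is subtracting too much from every sample. It most likely received DNA through a misplaced addition or carryover from the neighbouring wells. You probably do not need to repeat the plate.

One blank as bright as free DNA raises the mean by about a third of the full signal, so any complex retaining less than that goes negative. To recover the data:

1. Check that the two normal blanks agree with each other and with earlier runs at the same gain.
2. Exclude the bright well and average the other two. Remove it from the formula rather than entering zero, keep the raw value, and record why it was excluded.
3. Recalculate relative fluorescence as (sample minus blank) divided by (free DNA minus blank), making sure both terms use the corrected blank.
4. Compare the curve with previous titrations. If the midpoint and plateau look normal and replicates agree, keep the results. Tiny negatives at the plateau are acceptable within the scatter of the blanks.

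If you still have the plate, inspect and reread the suspect well. Persistent brightness fits DNA contamination, and extra volume suggests a double addition. A reading that returns to normal after removing a fibre or bubble points to an optical artefact. You can also prepare three fresh blanks in spare wells, using the same dye solution and settings, to confirm the baseline.

Repeat the plate only if the corrected curve is still abnormal or there are signs of a wider loading error, such as a sample well missing its DNA or a series shifted by one position.

For future runs, load four to six blanks before handling DNA and leave an empty column between them and the free DNA controls. Using the median blank in the template, with a flag for disagreeing replicates, will stop one well from distorting the whole titration.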